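At 31 °C, kernels of one maize line can stay far cleaner than another's when exposed to mould. At 35 °C they can be equally contaminated, probably because heat undermines resistance. A breeder who uses only the standard temperature overrates the first line for hot regions.

An enzymologist can make the opposite error. Routine extraction and an acidic assay let a plant chitinase cut chitin fragments while hiding its activity on related signalling molecules, possibly through unsuitable pH or instability. Both workers mistake performance under a customary setting for a fixed property.

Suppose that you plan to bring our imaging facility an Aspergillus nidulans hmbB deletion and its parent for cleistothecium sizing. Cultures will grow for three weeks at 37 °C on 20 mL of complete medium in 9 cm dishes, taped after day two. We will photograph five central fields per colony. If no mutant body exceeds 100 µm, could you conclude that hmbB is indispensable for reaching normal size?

Our images would compare two strains at just one level of aeration, your equivalent of the breeder's temperature or the enzymologist's buffer. The parent tolerates that level and the mutant fares badly, so you would understate its attainable diameter about twofold and wrongly call the gene indispensable.

Restricting air more strongly does not always help selfing. This mutant stays tiny and nearly barren on taped or ordinary unsealed plates, yet some bodies reach about 200 µm on deep, unsealed ones. Intermediate oxygen restriction is the probable reason.

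Please submit both strains on 40–45 mL of agar, grown unsealed, alongside the two ordinary setups. Ask us to image the perimeter, where the few large bodies form, and to report each size class separately. Book for week four, since spores take four to six weeks to become abundant and are essentially dead by six.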